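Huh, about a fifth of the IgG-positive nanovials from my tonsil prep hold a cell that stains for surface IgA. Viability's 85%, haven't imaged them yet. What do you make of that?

Those vials probably caught stray IgG or also hold an IgG secretor. True dual producers should be far rarer than a fifth.

Check empty vials in the same sample. IgG signal there suggests spread from neighbors, which can happen during loading, even on ice. Try adding unconjugated anti-IgG (start at 25 µg/mL) to the cells before loading, and wash it out before warming. Compare with an unblocked sample: IgA vials should dim while the brightest stay bright. Also dilute the vials and keep secretion to about 30 minutes.

Tonsil cells clump and IgG plasma cells often show little surface immunoglobulin, so sort and image about 50 with a nuclear stain. If you find multiple cells, strain the prep and load fewer.

If they are single and empties are clean, suspect that your reagents recognize light chains and report secreted IgA as IgG. Test purified IgA on cell-free vials, and switch to cross-adsorbed, gamma-specific antibodies if it registers.

Also run an IgA fluorescence-minus-one control for spillover and exclude dead cells.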